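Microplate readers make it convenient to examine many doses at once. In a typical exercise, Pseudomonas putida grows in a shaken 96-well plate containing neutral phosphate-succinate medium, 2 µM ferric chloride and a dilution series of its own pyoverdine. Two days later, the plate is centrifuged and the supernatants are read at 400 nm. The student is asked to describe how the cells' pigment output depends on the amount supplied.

The customary analysis expresses each well relative to the zero-dose wells, but here those wells are already strongly induced. Ferric chloride is a poor iron source in neutral phosphate. Because added pyoverdine makes that iron available, the curve may fall even when the compound is an inducer.

The remedy is to build the plate on ferrous sulfate. Although Fe(II) oxidizes in air, a fresh 2 µM addition can suppress background production through two days of shaking, with no synthetic chelator. Against this low reference, the same doses can give a rise.

Dispense iron-free medium and pyoverdine first, including zero and 1 to 10 µM, so that binding can precede precipitation. Then add 4 µL of freshly made, filtered 100 µM ferrous sulfate per 200 µL final volume. Retain some ferric rows for comparison. After growth, correct blanked readings to a 1 cm path, divide by 0.019, and subtract the dose to obtain net synthesis in µM.

Repression is not established for every strain or vessel. Check that undosed ferrous wells grow yet stay almost colorless, and titrate the iron if they do not.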